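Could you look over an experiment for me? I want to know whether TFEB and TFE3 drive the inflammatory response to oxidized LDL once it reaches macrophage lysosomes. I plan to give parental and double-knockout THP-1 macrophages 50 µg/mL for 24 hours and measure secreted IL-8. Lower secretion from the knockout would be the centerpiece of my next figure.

Measure what each line holds first. Mouse fibroblasts lacking these factors can escape lipid damage while gaining no detectable cholesterol, which I think reflects poor entry. Labs report differing uptake results, so test your macrophages.

At 24 hours, calculate treated minus vehicle cholesterol per milligram of protein, an indirect measure of cargo. If the lines agree, keep 50 µg/mL. If the knockout holds less, try higher doses and compare IL-8 where loads match. Leave any claim about signaling after uptake out of the figure until you have that comparison.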